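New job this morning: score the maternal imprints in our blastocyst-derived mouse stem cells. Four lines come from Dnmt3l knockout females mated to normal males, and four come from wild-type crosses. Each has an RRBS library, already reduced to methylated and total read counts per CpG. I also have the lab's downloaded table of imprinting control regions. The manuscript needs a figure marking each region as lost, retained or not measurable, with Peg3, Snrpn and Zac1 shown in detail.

The routine would be to keep the CpGs inside the table's intervals and average them. That treats approximate edges as exact. RRBS samples small patches, and a patch just past an edge, or between two intervals for one locus, can hold nearly all the usable signal. I could end up marking a deeply sequenced region as not measurable. Here is my order of work.

1. I'll test CpGs across the whole genome before any intersection, requiring at least 20 reads in all eight lines, a difference of at least 25 percentage points and q ≤ 0.01.

2. I'll plot each locus with its internal gaps and 1–2 kb of flank, keeping nonsignificant sites visible. I'll count tested and hypomethylated CpGs inside, between and alongside the intervals. This step matters most, because it shows what overlap would discard.

3. I'll look for about 50% methylation in wild type and severe loss in the mutants. Having maternal-only mutants helps, as zygotic DNMT3L loss would moderately lower many unrelated sites.

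4. Where gap CpGs show that pattern, I'll merge the intervals. Where an adjoining run shows it across replicates, I'll extend to its last CpG, stopping when pattern or coverage ends. I won't borrow someone else's extensions or add fixed padding, which can bring in nonimprinted DNA.

5. I'll lock the boundaries for all lines, compute 100 × methylated reads / total reads per CpG, and average every site adequately covered in all samples, whatever its q value.

6. I'll list each revision with scores and counts before and after. Wild type should stay near 50%, and added sites should resemble those in well-annotated regions. "Not measurable" is allowed only after checking gaps and flanks, and a shortage of significant sites doesn't earn "retained".

I expect most intervals to stand. The evidence for revising is limited to a few loci, and drawing edges on the samples I score can exaggerate loss, so key changes need fresh lines or allele-specific reads. These working boundaries won't map the functional element, recover unsequenced DNA or reveal imprints my controls have already lost.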